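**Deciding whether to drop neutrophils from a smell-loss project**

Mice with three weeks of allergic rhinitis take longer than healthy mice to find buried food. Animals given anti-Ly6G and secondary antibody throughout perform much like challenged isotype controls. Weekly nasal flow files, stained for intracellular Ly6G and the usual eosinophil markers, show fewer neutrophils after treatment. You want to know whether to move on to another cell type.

**Action.** Recount the neutrophils as separate Siglec-F+ and Siglec-F− populations at every harvest before abandoning them. Start from live CD11b+ intracellular-Ly6G+ singlets, exclude intravascular cells if labelled, and recover any Ly6G+ events discarded as eosinophils. For each population, percentage reduction is 100 × (control mean − treated mean) / control mean. Use absolute counts from the same week and include confidence intervals.

**Reason.** A lower total does not show that both populations fell. Weeks of treatment can leave Siglec-F+ cells scarce while many Siglec-F− cells remain available to affect the tissue. This behaviour is thinly documented and differs between laboratories, so look for it in your files before accepting the explanation.

**Decision.** If only Siglec-F+ cells stayed low, the behavioural result argues against a need for that population and leaves the other untested. If either population recovered before the food test, it remains a candidate. If both stayed strongly suppressed, moving on is better justified, provided the test could detect a useful improvement. If Siglec-F was not stained, add it and repeat the measurement before deciding.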